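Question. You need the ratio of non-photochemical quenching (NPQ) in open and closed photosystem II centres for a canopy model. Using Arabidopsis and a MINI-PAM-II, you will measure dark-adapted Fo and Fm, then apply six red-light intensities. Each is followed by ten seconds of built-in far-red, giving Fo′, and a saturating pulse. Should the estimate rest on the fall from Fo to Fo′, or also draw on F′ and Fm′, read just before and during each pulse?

Model answer. Chloroplast movement can mimic quenching, but red light avoids it. More important is that the first option rests on a small difference between readings taken with the instrument in two different states. If switching on an accessory alters the instrument's response, the change is credited to the sample, and a slight error becomes a large share of the difference.

Here the accessory is the far-red source, which can brighten the measuring light. Fo′ is then inflated while Fo is not, so the model would give open centres too little quenching.

Take the second option, because it provides a check. First toggle far-red on an inert fluorescent standard, using a non-fluorescent blank to check for offsets. Divide all readings under far-red by the on/off ratio, subtract the photosystem I contribution throughout, and calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo. Then, for each leaf, regress Fm/F′ − 1 on NPQclosed, which is Fm/Fm′ − 1, using only points with centres reopened. The slope estimates the required ratio from nearly simultaneous readings, and should match the corrected direct value.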